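Read a draft bacterial genome hastily, and you might announce that the organism has lost dozens of transfer RNA genes. In fact, those genes sit in repeats too long for short unpaired reads to span, and the assembly leaves them out.

You could similarly underrate a gene-editing experiment from droplet single-cell sequencing. Long deletions can be undercounted, possibly because their shortened products are recovered too poorly to pass the filters. The mechanisms differ, but each procedure loses particular sequences.

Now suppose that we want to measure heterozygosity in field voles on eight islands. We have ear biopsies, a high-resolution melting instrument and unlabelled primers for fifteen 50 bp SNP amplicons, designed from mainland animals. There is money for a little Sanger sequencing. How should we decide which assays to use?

Once again, we see a mixture only after processing, so anything recovered badly seems rare. Our counterpart to the lost genes and deletions is an island chromosome that fits a primer imperfectly. We could report lost diversity that the voles still possess.

For voles, that remains a suspicion. But in plant assays, even a 5' mismatch can make a heterozygote melt more like the fully matched homozygote, probably because the alleles amplify unequally. So screen about two dozen animals spanning the islands, and repeat any extra heterozygote shapes. Spend your sequencing money on roughly 500 bp around each target, using outside primers and covering unusual heterozygotes, normal ones and apparent homozygotes. Replace assays with variation under either primer.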